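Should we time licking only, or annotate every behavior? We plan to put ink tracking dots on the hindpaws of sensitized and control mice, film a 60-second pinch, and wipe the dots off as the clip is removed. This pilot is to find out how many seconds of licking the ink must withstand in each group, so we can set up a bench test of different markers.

Scoring a single behavior can mislead when it stands in for an internal state, because a stronger state may bring out a different behavior that takes up the available time. With a paw clip, heavy shaking probably cuts into licking, so a mouse in more pain can be scored as having less.

That may well happen in your sensitized group. But the quantity you want is tongue contact itself. If shaking leaves fewer seconds for licking, the ink really is licked for fewer seconds, and your measurement is still correct. Any licking after release is irrelevant too, because the dots are gone by then.

Time licking only. Mark the start and end of each bout, total the seconds for each mouse, and base the bench test on the longest totals.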